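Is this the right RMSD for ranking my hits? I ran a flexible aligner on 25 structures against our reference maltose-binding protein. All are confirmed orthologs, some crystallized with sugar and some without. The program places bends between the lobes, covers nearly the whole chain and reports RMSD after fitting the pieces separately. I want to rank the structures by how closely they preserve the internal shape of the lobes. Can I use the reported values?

Rank them by the flexible RMSD you already have, and show the aligned length beside each value.

That number causes trouble when it is used to decide whether proteins are related at all. Unrelated structures contain similar short stretches, and moving those independently can make a decoy look like family. For that job, you would retain the residue matches and recalculate RMSD from one rigid fit of the unmodified coordinates.

Your structures are all confirmed orthologs, so there are no decoys to let through. You are asking about local similarity among known relatives, which is just what a bent superposition shows. A whole-chain rigid fit would be strongly affected by how far the cleft has closed, and could put an open structure with beautifully conserved lobes at the bottom of your table.

Make the ordinary checks that coverage and the number of fitted pieces are comparable across entries. Then sort from lowest to highest, and state in the legend that the pieces were superposed separately.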